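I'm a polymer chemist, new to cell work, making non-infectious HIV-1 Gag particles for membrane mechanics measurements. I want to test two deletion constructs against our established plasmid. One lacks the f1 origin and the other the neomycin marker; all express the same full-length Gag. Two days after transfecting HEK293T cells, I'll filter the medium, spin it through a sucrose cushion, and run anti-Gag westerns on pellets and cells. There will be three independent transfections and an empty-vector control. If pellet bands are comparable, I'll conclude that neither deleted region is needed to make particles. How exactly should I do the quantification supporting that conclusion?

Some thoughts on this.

I first ask whether either deletion should matter. The f1 origin serves phage-driven production of single-stranded DNA, and the neomycin marker serves drug selection, so neither has a role in a two-day transfection. In many vectors a neighboring SV40 origin boosts expression in HEK293T cells, and removing it accidentally could lower yield. That would complicate a weak band, but it would not undermine the conclusion from comparable ones.

Could pellet bands mislead? Gag can leave cells in debris or vesicles, but filtration and the cushion remove most debris and soluble protein, and unchanged full-length Gag assembles and buds on its own. The empty vector covers antibody background. That leaves ordinary measurement quality, especially saturation, which can make unequal bands look equal.

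I would transfect equal cell numbers with equimolar plasmid, topping up total DNA with empty vector, then process equal medium volumes and load a fixed fraction of each pellet and lysate. Each transfection's samples belong on one blot, with a twofold dilution series of the reference sample to establish the linear range. I would integrate the roughly 55 kDa Gag band from unsaturated images, subtract local background, and correct lysates for loading with a total-protein stain. Pellets are compared per volume of medium, since they have no suitable housekeeping protein.

After scaling signals for the fractions loaded, I would calculate pellet yield and release efficiency, which is pellet Gag divided by pellet plus cellular Gag. For each transfection I would divide both by the established plasmid's values, then report the three ratios, their geometric mean and a 95% confidence interval calculated on the log scale. Comparable should be defined beforehand, say within twofold, because a nonsignificant difference does not establish equivalence.

I would go ahead as planned. Pellet signals consistently near the reference and well above empty vector would make me confident that neither region is needed, even if three replicates cannot exclude modest yield differences.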